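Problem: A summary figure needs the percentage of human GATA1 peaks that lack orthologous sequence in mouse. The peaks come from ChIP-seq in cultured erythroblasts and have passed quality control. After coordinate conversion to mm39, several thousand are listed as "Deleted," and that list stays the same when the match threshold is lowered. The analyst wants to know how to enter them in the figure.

Cause: The chain file lacks these regions, but another alignment may contain many of them.

Fix: Keep the liftOver results at minMatch 0.1, and also look up every peak in an independently built multispecies alignment, such as Ensembl EPO, on matching assemblies. One base paired with a mouse base counts as placement. Enter only peaks that fail both searches as non-alignable. Sources with equal mapping rates can still miss different peaks, so the percentage may roughly halve. That size is poorly established, so calculate your own and spot-check gene order around recovered peaks.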